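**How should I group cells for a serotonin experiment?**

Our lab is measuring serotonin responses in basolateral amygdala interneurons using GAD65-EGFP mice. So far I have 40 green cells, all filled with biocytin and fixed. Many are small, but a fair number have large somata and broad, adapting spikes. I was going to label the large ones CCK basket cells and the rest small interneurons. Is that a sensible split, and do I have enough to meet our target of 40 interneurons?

**Best answer**

Process your fills before naming either group. Something like one in three green cells in this nucleus appears to be a principal neuron, even though the same line is interneuron-selective in cortex. Principal neurons and CCK basket cells can both be large with broad spikes, so your basket cell response could partly come from excitatory cells.

Examine every cell, including the small ones. Sparse spines and VGAT-positive boutons support an interneuron, whereas pyramidal-like, densely spiny dendrites with CaMKII staining support a principal neuron. Present interneurons, principal cells and unresolved cells separately, and see whether adding the unresolved ones alters the serotonin result.

The one-in-three estimate is provisional and depends on a single antibody. Check it by staining sections from several mice for CaMKII and interneuron markers, ideally with Slc17a7 and Gad1 hybridization too. Calculate p as the fraction of examined green cells carrying the excitatory marker. If your fills show far fewer principal cells, revisit your calls and your targeting.

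For 40 interneurons, plan on at least 40/(1 − p) recordings, or about 60 for now.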